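Dear student,

Stripping the aromatic residues from TDP43's disordered segments is meant to reveal whether the protein must form droplets to splice RNA. Droplets and splicing both suffer. Yet two of those residues assist splicing separately, and a narrower substitution prevents droplets while leaving splicing largely intact.

Similarly, ATG2A mutants built to stop lipid transfer between membranes can also hold those membranes together poorly. Their failure in cells can't then be pinned on transfer. Both designs charge unintended damage to the function under study.

Now to your plan.

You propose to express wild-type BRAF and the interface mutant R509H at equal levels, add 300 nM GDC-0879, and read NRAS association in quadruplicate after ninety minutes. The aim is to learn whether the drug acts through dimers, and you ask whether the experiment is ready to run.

You too are letting one mutant speak for one function. Dimerization is your droplet formation, and drug binding is your membrane tethering, the thing presumed intact. R509H actually weakens binding of this type I inhibitor roughly four- to sevenfold, so a silent mutant could make dimers look more necessary than they are. Nor can you narrow a substitution that is already a single residue.

Please hold off until you have measured the compound's binding to both purified kinase domains. Then titrate far enough in cells to cover the difference, measuring dimers too. Unless the mutant holds comparable drug while failing to dimerize, report the requirement as unresolved.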